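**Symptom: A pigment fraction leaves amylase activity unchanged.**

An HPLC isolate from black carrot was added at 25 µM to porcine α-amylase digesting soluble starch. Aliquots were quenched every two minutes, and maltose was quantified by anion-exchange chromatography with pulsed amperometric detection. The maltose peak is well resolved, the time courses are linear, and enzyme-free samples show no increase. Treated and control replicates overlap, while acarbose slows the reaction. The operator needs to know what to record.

**Action:** Calculate inhibition from the maltose slopes and report it with its uncertainty. Fit concentration against time for each replicate, subtract the blank slope, and use inhibition (%) = 100 × (1 − treated rate/control rate). If the confidence interval includes zero, record that no inhibition was detected at 25 µM under these conditions. The interval shows how large an effect you could have missed.

**Reason:** A null result with black carrot is suspect when the rate comes from chloronitrophenol absorbance at 405 nm. In that assay, even purified preparations can inflate the signal and hide inhibition despite enzyme-free blanks. Here, maltose is separated and detected electrochemically, so the rate is already independent of light. Acarbose also shows that the assay responds to an inhibitor. Calorimetric confirmation is unnecessary.

**Scope:** Reports of black carrot's potency differ among laboratories. Before generalizing beyond this result, confirm the isolate's concentration and assay it next to cyanidin-3-glucoside, keeping enzyme, starch, and pH the same.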